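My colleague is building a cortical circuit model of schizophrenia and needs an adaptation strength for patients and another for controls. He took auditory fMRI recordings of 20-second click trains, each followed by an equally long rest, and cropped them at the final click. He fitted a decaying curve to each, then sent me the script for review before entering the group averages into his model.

Restore the rest periods before exporting those parameters. Undershoots from earlier clicks build up and depress the later signal, so your fits could assign different strengths to circuits that adapt identically.

Relative to pre-train baseline, take mean percent change at 4–6 s, 12–20 s, and 26–30 s from onset. The last window estimates the undershoot you cropped away. Match patients and controls on it, confirm that their initial peaks are comparable, and retest the middle window. Unless a difference remains, these scans alone do not justify giving the groups separate adaptation strengths.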